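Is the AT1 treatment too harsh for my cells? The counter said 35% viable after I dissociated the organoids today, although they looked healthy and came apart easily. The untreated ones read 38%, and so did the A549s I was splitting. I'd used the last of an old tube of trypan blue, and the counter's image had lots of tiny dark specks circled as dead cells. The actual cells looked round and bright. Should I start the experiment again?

No, don't start again. Nothing here suggests the treatment is too harsh, and the counter is almost certainly scoring trypan blue precipitate as dead cells. Old dye forms crystals that collect at the bottom of the tube, which fits the tiny specks and explains why treated organoids, untreated organoids and unrelated A549s all gave nearly the same reading. Round, bright cells are excluding the dye and are very likely alive.

To get a reliable number, I'd do the following:

1. Recount with fresh trypan blue. Mix 10 µL of 0.4% dye with 10 µL of well-resuspended cells on a clean slide and read within three minutes or so, as the dye itself becomes toxic. If you only have old stock, pass it through a 0.2 µm filter first.
2. Try the A549s first to spare your organoid cells. A healthy culture should read above 90%, while freshly dissociated organoids often come in a little lower, with 80% or more being fine for most purposes.
3. If specks still get circled, run dye mixed with PBS alone. Any counts in that blank come from the reagents or slide. You can also raise the minimum size threshold, checking on the image that real cells are still included.
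4. If the counter still disagrees with your eyes, count at least 100 cells on a haemocytometer, scoring only cell-sized blue objects as dead. Acridine orange with propidium iodide is a good alternative on a fluorescence counter, as it largely ignores debris.

If the cells are still waiting, keep them on ice in medium and carry on as soon as you've recounted. If you've already plated them using the live count, your density is probably about right, because the specks mainly inflate the dead and total counts. If you used the total count, you may have only a third or so of the intended cells, so check the wells tomorrow. Record today's percentages as unreliable and compare treated with untreated at the next harvest.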